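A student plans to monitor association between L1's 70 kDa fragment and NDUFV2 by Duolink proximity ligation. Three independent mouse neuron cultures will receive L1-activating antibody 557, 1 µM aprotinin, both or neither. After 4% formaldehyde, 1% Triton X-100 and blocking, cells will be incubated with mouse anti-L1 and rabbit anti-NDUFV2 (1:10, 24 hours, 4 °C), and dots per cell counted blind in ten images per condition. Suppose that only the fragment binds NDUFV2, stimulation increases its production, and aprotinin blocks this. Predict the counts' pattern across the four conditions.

The anti-L1 antibody can be expected to recognise full-length L1 as well as the fragment, so selectivity comes from proximity. A dot forms only when both antibodies bind within roughly 40 nm, and full-length L1 at the cell surface is mostly far from mitochondrial NDUFV2.

Cross-reactivity or chance proximity could add dots, especially with antibodies at 1:10. However, all four groups receive identical staining, so this should mainly raise the background. Any signal caused by detection of bound 557 would also appear with 557 plus aprotinin. Neither effect should create an increase that requires stimulation and disappears when proteolysis is blocked.

Counts should therefore be highest with 557 alone, because more fragment is available to bind NDUFV2. Untreated cells should show a low basal count. Aprotinin alone should give a similar count, or a somewhat lower one if basal cleavage contributes. With 557 plus aprotinin, the increase should be largely abolished, leaving counts close to those with aprotinin alone.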